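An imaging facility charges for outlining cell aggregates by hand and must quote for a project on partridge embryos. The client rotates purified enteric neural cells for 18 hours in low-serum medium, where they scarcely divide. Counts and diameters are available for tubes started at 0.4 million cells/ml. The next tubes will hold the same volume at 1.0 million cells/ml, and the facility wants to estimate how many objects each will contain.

First, allow diameter to fall at the higher density, and measure it in a pilot. The reason follows from counting cells.

A volume V at density C holds CV cells, of which a fraction f enters aggregates. With p cells per unit aggregate volume, a sphere of diameter d contains pπd³/6 cells. Without division, N aggregates therefore satisfy:

fCV = Npπ × mean(d³)/6.

Dividing the dense condition by the sparse one, with V and p equal, gives:

N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³).

Quoting for 2.5 times as many objects assumes that the last two factors equal one. Self-limiting growth makes constant diameter sound reasonable, yet quail enteric aggregates become smaller above about 0.5 million cells/ml. Cubing magnifies the difference: a hypothetical 25% fall with equal incorporation gives 2.5/0.75³, or roughly six times as many.

The algebra does not itself predict the fall, and the evidence for it is thin even in quail. Check independent partridge preparations at 20×, tile whole samples and record small clusters before fixing the price.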